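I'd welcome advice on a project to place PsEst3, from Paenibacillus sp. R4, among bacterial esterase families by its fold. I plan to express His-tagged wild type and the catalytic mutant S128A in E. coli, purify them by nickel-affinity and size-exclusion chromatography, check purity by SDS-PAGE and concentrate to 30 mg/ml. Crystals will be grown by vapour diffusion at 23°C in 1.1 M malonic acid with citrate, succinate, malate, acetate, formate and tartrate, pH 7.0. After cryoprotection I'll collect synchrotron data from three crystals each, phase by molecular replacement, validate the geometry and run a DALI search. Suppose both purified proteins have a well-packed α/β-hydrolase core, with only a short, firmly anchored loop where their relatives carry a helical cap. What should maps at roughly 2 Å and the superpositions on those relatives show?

Electron density reports ordered atoms averaged over the crystal, so a cap could appear absent either because it does not exist or because it is mobile. A mobile cap would leave a chain break and dozens of residues unaccounted for. A short, anchored loop instead gives continuous density joining the flanking core elements, with every residue assigned. At 2 Å these are readily distinguished, and an omit map, with the cap trimmed from the search model, deals with model bias.

The concentrated carboxylates could also occupy the active site and alter the conformation. Binding is quite plausible at 1.1 M malonate, since an oxyanion hole suits a carboxylate. To mislead the classification, however, it would have to remodel a whole subdomain. With a well-packed core and an anchored loop, the likely changes are side-chain rotations and backbone shifts below roughly 1 Å. Such density should be modelled as a ligand, but it does not undermine the fold.

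The maps should therefore show a central, mostly parallel β-sheet flanked by helices, Ser128 on the nucleophile elbow beside its catalytic histidine, and an unbroken short loop with B factors near those of the core. S128A should lack the serine oxygen density and otherwise match wild type within roughly 0.5 Å. DALI should return α/β-hydrolases whose cores superpose at roughly 2 to 3 Å, with their helical caps projecting unmatched where PsEst3 takes its shortcut, leaving its active site comparatively exposed. That supports a truly reduced cap, with family placement resting on the core match together with the sequence motifs.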